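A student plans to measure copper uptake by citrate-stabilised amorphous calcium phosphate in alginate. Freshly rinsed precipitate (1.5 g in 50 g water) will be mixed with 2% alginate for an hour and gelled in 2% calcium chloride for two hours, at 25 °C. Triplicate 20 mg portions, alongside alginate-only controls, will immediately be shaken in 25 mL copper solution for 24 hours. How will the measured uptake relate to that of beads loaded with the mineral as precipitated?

The comparison depends on whether the mineral is still the same material when it meets the copper. Amorphous calcium phosphate is metastable in water and eventually becomes apatite, changing its solubility and surface area. Rinsing removes free citrate, and the calcium bath could encourage conversion. However, much of the citrate stays bound to the particles, where it delays crystallisation, and alginate's carboxylates tend to hinder crystal growth too. To alter uptake substantially, a sizeable fraction would have to convert within three hours at 25 °C. That is plausible for unstabilised material, but citrate-stabilised material should last roughly many hours to days. Using fresh precipitate and testing immediately avoids the prolonged wet storage that would be the greater concern.

Mineral could also dissolve during mixing, because alginate binds calcium. Assuming roughly 50 g of alginate solution, there are about 5 mmol of carboxylate groups, against roughly 10 mmol of mineral calcium if the 1.5 g represents solids. However, the mineral's low solubility keeps free calcium low, and any released phosphate suppresses further dissolution. I would expect limited surface loss, followed by little more in the calcium-rich bath, which supplies the cross-linking calcium.

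The mineral may well change during the 24 hours in copper solution, releasing calcium and forming copper-bearing phosphates. That is part of the uptake process, though, and would also happen in beads containing perfectly preserved precipitate.

I would therefore expect the measured uptake to be about the same as that of beads loaded with the mineral as precipitated, with no processing correction needed. The student should report it as uptake by the composite on a stated wet or dry mass basis, scaling the alginate-only value to the composite's alginate content when estimating the mineral's contribution.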